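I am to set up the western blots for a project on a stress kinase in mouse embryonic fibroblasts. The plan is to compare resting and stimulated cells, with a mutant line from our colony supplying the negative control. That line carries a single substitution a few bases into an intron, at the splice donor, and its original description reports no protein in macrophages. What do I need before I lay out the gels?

The whole layout rests on the mutant lane being empty, and my only evidence comes from another cell type. A mouse splice-donor mutant reported blank in macrophages can still show the protein in embryonic fibroblasts, stimulated or not. The Atchoum allele of GCN2 does this, probably because some transcripts still yield protein. Many splice mutants are effectively null, so ours may be fine, but I don't know that yet.

One blot should come first. I need resting and stimulated mutant fibroblasts, a dilution series of wild-type lysate, and fibroblasts from a validated null. I'll probe for total protein, since a missing phospho signal wouldn't establish absence. The epitope must lie outside any exons that might be skipped, or I could overlook a shortened product.

If all three genotypes give the band, I'll suspect cross-reactivity and change antibodies. If only wild type does, I'll keep our line and report the detection limit from the dilutions. If the mutant has a band that the null lacks, I'll use a validated deletion wherever absence matters.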